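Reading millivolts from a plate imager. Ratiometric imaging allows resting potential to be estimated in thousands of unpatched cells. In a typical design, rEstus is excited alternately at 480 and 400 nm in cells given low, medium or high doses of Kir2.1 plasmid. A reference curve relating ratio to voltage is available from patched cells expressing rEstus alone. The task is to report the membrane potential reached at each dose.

The reference curve does not transfer to these wells. Kir2.1 changes how ASAP-type sensors respond at a given voltage, shrinking their range and shifting their midpoint positive. For rEstus, expect to lose roughly a quarter at equal DNA masses. Taking a ratio corrects for sensor abundance, but the ratio itself is distorted, and each channel dose distorts it differently.

Build a separate calibration for every dose. Clamp cells with matching Kir2.1 expression from −120 to +80 mV, recording both excitations with equivalent optics. Fit ratio against voltage with a Boltzmann curve, and convert each well using only its matching curve. Reject nearly flat calibrations. Because expression also varies within a well, plot each patched cell's response against current density at −120 mV. A steep decline warns against trusting single-cell voltages.

If the plates can be remade, use rEstus2s carrying A79W, which nearly escapes suppression, and calibrate it afresh. If any hyperpolarizing channel would serve, try Kir2.2, checking the resting potential and the sensor curve by electrode.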